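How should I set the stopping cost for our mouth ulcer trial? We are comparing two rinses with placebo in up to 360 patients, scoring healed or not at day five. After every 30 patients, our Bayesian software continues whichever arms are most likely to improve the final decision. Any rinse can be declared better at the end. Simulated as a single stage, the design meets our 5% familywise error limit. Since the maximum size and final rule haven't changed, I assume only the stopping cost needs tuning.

Best answer: Settle the size of your first stage before touching that cost. Dropping arms by expected loss can push familywise error above 5% even if you always enrol all 360. The likely explanation, though untested, is that a rinse with a lucky start looks settled, stops receiving patients and carries its inflated estimate into the final decision. An unlucky placebo arm, once dropped, flatters both rinses.

Simulate all three arms at the placebo healing rate, with dropping on and early stopping off. Count the trials that declare either rinse better. Move the first look from 30 patients to 60, then 90 and onward, until that fraction is at most 5%. Then check power at the healing rates you hope for.

In both scenarios, save each look's best decision and the expected gain from continuing, meaning the rise in the probability of deciding correctly. Replay the runs over a grid of thresholds, stopping when the gain is at most the threshold, which represents stage cost divided by wrong-decision loss. Keep the largest meeting both error and power targets, and confirm it on fresh simulations.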